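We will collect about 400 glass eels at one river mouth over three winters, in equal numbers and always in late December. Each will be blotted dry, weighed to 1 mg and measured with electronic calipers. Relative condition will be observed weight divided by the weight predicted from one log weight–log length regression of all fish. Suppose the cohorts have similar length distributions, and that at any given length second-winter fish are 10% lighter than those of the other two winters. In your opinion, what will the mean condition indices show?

Let's follow one eel from net to balance. It weighs roughly 300 mg, so a 10% difference is about 30 mg, far above the balance's resolution. Blotting removes surface water, but it also takes mucus, and a small fish left on paper keeps drying. We might shift its weight by a few milligrams that way. To create or erase this difference, we would need about 30 mg of extra loss throughout one winter, which is implausible with the same brief blot.

Next come the calipers, which can compress or straighten a soft body. Because weight scales roughly with length cubed, we would need a consistent length bias of about 3.5%, or 2.5 mm on a 70 mm eel. Ordinary handling error should be well below that. No preservative is described, so we have no reason to invoke different shrinkage between winters.

Could our pooled regression absorb the difference? It could if the light cohort were also distinctly longer or shorter. With similar lengths and equal numbers, however, the slope stays essentially unchanged and the line simply drops by a third of the log difference. Predicted weights become the cube root of 0.90, or about 0.965, times those of the heavier cohorts.

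We should therefore see mean condition near 1.04 in the first and third winters and 0.93 in the second, with an overall mean close to 1. The second winter remains 10% below the others, although it is only about 7% below the pooled reference, which includes its own fish.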